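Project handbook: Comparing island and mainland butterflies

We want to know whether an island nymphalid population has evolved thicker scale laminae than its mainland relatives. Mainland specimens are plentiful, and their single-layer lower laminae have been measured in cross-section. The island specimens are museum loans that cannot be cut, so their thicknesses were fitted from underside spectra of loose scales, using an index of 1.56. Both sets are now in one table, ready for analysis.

1. Mark how each value was obtained, and postpone the statistical test. Measured spectral features typically lie 40–80 nm redward of predictions from sections, making fitted thicknesses 20–25 nm larger. Identical populations could therefore appear to have diverged.
2. Record spectra from sectioned mainland specimens spanning several thicknesses, using the same optics as for the loans. The discrepancy must be measured because its cause is unknown. A 5° tilt explains only about 1 nm, and a coating deduction enlarges it.
3. Average the fitted thickness minus the sectioned thickness, then try this correction on mainland specimens omitted from that average. Laboratories have had mixed results, so confirm that it works here.
4. Subtract the correction from every island value, carrying its uncertainty into the population difference. Until it is available, use 20–25 nm provisionally, and do not interpret a raw island excess of that size as evolution.
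5. Compare cover scales with cover scales and ground scales with ground scales, since the types can differ. Also compare the populations' spectra directly, which avoids mixing measurement techniques.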